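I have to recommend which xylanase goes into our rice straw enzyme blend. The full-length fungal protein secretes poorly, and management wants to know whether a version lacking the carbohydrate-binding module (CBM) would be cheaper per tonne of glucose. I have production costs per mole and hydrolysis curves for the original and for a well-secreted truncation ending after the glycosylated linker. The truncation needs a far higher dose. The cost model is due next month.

Most people would multiply each required dose by its unit cost and probably conclude that the CBM must stay. But I may be pricing the wrong CBM-free enzyme. A glycosylated linker with nothing on its end can raise the dose needed on biomass severalfold relative to the naked catalytic domain, enough to reverse this decision.

Before costing anything, I will request that domain from the same host. It should finish a few residues downstream of its last modelled helix, before the Ser/Thr-rich region. Clipping the helix could sacrifice stability, so I will check melting temperatures and lengthen the construct if it cannot tolerate our conditions.

All three proteins then get molar titrations spanning at least a hundredfold, with cellulases and time held constant. I will use our process solids loading, because CBM benefits can shrink at high solids. Interpolating at several glucose targets gives each dose D and its uncertainty.

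Dropping both CBM and linker pays if D(naked)/D(original) is below the original's cost per mole divided by the naked domain's. Published experience is inconsistent, and some linkers may help, so I will also check D(existing truncation)/D(naked) and cost all three.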